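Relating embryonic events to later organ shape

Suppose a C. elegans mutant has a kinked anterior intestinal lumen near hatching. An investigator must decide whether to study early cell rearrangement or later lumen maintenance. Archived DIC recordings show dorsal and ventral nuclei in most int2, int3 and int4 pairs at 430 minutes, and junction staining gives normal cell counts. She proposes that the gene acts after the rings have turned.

Neither observation establishes that the rings turned. Cell counts can stay normal without rotation, and nuclei can stack inside side-by-side cells, disguising even a nearly universal defect. Before assigning a later role, image labelled membranes and examine transverse sections. Boundaries remaining near the dorsal and ventral midlines indicate failure. Rotation requires both to shift the same way around the gut until one cell is dorsal and its partner ventral. Follow the cells from their starting sides as well, since a backward turn also ends in that arrangement.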